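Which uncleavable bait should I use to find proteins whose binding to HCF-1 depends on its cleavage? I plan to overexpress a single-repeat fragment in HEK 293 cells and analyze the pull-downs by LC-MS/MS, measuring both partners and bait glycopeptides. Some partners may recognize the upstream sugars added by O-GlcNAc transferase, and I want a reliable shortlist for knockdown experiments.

Use a docking mutant that retains glutamate 10 and has alanine in place of repeat threonines 17, 19, 21 and 22. It prevents cutting while leaving upstream glycosylation nearly normal. Replacing the glutamate, however conservatively, lowers that glycosylation, so sugar-dependent partners could masquerade as cleavage-dependent ones.

Add a bait lacking the entire recognition sequence, match expression to wild type, and verify that both are uncut with comparable upstream glycoform fractions. Shortlist partners that change with both baits, setting aside any that simply bind the docking residues.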